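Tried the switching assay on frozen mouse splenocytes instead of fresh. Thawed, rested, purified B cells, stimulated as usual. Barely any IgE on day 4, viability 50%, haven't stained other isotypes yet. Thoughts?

Most likely the thawed cells are surviving and dividing poorly, and IgE is the first thing to go because it takes the most divisions. Frozen B cells can switch, but they often lag. If you have cells left, stain for IgG1 with a viability dye now, and give any remaining wells fresh medium and stimuli until day five or six. Decent IgG1 suggests a delay or weak IL-4 signaling, while low IgG1 with few blasts suggests poor recovery or activation.

I'd work through these in order:

1. Freezing or thawing damaged the cells. Thaw quickly at 37°C, dilute gradually into warm complete medium, and spin out the DMSO at 300 g. DNase I at 50 to 100 µg/mL helps with clumping. Purify by negative selection and aim for over 85% viability at plating, removing dead cells if needed.
2. The rest was too long. Mouse B cells die steadily without stimulation, so if you rested them overnight, cut that to an hour or less.
3. The live cell density or stimulation was marginal. Count after purification and plate about 2 × 10^5 live cells per mL with fresh 50 µM 2-mercaptoethanol. I'd use 1 µg/mL anti-CD40 and 20 ng/mL IL-4 from a fresh aliquot, since CD40 signaling also supports survival.

On the repeat, run fresh and frozen cells side by side with CellTrace Violet, reading IgG1 and IgE on days four and five. If switching per division matches, the frozen cells just need better recovery or more time. If the fresh cells fail too, check the IL-4 and the IgE stain. Acid washing or trypsin can be hard on fragile cells, so if you use either, measure viability beforehand as well.

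If frozen cells still switch poorly, use fresh spleens for IgE, or compare only samples frozen the same way. When you just need to bridge a day, keeping the intact spleen in medium at 4°C overnight is usually gentler than freezing.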